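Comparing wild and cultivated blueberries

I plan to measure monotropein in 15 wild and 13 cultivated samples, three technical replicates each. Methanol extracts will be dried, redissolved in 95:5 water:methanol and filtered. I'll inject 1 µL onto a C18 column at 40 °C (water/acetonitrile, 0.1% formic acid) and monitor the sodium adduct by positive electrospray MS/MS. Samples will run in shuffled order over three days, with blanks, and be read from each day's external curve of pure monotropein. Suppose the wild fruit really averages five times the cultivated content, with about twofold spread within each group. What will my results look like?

Let's follow the monotropein through. Methanol extracts it, the mostly aqueous solvent redissolves it, and such a polar compound should barely stick to the filter. Brief exposure to dilute formic acid at 40 °C should do little harm.

Our glassware and solvents also supply sodium, while the fruit brings potassium and sugars, so adduct formation could differ between extracts and pure standards. That may bias absolute amounts, but we inject only 1 µL, and both groups are blueberry extracts. To erase the difference, the wild samples would need a fivefold lower response throughout, which is unlikely.

Sodium supply and source fouling could also make the response drift, perhaps by a rough 10 to 30%. Daily curves absorb most changes between days, and shuffling turns drift within a day into scatter across both groups. That is small beside a fivefold gap.

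So we should see the wild samples averaging about five times the cultivated ones, roughly four to six times, with technical replicates much tighter than the twofold spread among samples. The groups should separate clearly, with little or no overlap, although the absolute concentrations will be less certain than their ratio.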